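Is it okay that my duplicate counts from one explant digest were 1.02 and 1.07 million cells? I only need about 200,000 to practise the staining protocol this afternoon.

Yes, that's fine. They differ by about 5%, well within normal counting variation. Mix gently, take a fifth of the suspension for roughly 200,000 cells, and keep the rest on ice for unstained and single-stain controls or a second attempt.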